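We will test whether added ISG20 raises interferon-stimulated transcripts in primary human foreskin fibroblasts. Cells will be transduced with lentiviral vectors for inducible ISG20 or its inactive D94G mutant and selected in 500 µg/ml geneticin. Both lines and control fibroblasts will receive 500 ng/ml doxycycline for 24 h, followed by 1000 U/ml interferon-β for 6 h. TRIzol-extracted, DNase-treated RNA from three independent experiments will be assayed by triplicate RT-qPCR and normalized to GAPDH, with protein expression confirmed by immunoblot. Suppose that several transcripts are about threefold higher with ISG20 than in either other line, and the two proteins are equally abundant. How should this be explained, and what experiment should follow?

The final number is a ratio of two RNAs recovered from cells expressing an exonuclease, so both need following. At the transcription step, doxycycline, vector integration or protein overload could alter interferon-stimulated genes. However, all lines receive doxycycline, and the D94G line shares the vector, selection and protein burden. A nonspecific effect would have to be threefold greater in one of two closely matched lines, which is unlikely. Overexpression limits conclusions about endogenous ISG20, but does not explain away the contrast.

Once made, the transcripts could be degraded by ISG20 itself. Loss of target RNA would reduce the observed increase, whereas loss of GAPDH could create one. That would require about two-thirds of GAPDH mRNA to disappear relative to the targets, delaying its Cq by roughly 1.6 cycles at equal input. Such selective loss is unlikely for a polyadenylated, protein-coated message, and the raw Cq values and a second reference would readily reveal it. TRIzol then inactivates the nuclease, while DNase treatment and reverse transcription offer no evident route to a line-specific bias.

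The best explanation is therefore that added ISG20 raises these transcripts during interferon treatment, in a manner that depends on its exonuclease activity, since equally abundant D94G fails to do so. The effect is probably indirect. ISG20 might degrade an RNA that restrains the response, or generate RNA species that activate innate sensors. These data do not distinguish increased transcription from greater stability, or a raised baseline from greater interferon responsiveness.

The next experiment should compare all three lines with and without doxycycline and with and without interferon-β, measuring mature and intron-containing transcripts, IFNB1, phospho-STAT1 and phospho-IRF3. Higher pre-mRNA would indicate increased transcription, whereas higher mature RNA alone would suggest stabilization. If transcripts rise without added interferon, receptor blockade would test for an autocrine loop. ISG20 knockout with rescue at endogenous levels would then establish physiological relevance.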